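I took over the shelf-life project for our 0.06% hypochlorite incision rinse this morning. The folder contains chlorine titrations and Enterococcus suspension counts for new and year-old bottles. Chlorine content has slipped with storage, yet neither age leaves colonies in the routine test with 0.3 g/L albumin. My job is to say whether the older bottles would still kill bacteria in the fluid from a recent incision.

Such counts come easily when sparse, folded albumin leaves most chlorine available. Exudate's peptides probably consume much more, so I could be missing a real decline. Matching total protein using albumin and red cells risks the opposite error.

I'll retest both ages with cells in pH 7.2 broth containing, per litre, 15 g casein peptone and 5 g each of soy peptone and salt. One part stands for two minutes with one part 3 g/L albumin before receiving eight parts rinse. The resulting 2 g/L peptone should better mimic 10% acute exudate, though slim evidence means I should confirm with real fluid.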